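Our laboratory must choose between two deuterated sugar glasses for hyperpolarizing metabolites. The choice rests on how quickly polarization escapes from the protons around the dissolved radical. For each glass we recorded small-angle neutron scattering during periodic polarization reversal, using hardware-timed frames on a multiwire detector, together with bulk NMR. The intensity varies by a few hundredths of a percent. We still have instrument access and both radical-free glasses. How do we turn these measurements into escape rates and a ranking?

A rate is inferred largely from how far the signal lags behind the drive. For a simple first-order response at cycle frequency ω, the lag δ obeys tan δ = ωτ. Anything that rotates the measured phase therefore changes τ and could reverse the ranking.

To find that phase, remove the cycle mean, giving Z(Q,k) = I(Q,k) − ⟨I(Q)⟩ over M frames, and form

F = C + iS = (2/M)ΣZ exp(2πik/M).

Every contribution that repeats with the frames enters F. That includes the detector, whose pixels may vary by some 7 × 10⁻⁴, with a phase advancing across rows. Broad illumination sums many phases and largely cancels. A small patch of leaked beam does not, and its modulation runs along the wires into low Q. Thus

F(sample) = F(polarization) + D(Q).

Adding the detector term D changes both amplitude and phase, however long you count. Radical-free glass supplies D alone, if the detector behaves the same way, so

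F(polarization) = F(sample) − F(blank).

Dividing frames by a beam spot would instead add that spot's own oscillation at every Q. The work should therefore proceed as follows.

1. Check for leakage and minimize it, repeating the samples if the beamstop changes.
2. Measure each radical-free glass with its sample's microwave cycle, trigger, frames, geometry and beamstop, to similar precision.
3. Use a common intensity scale without spot normalization. As a check, real ΔT/T is only about 0.1ΔP for 3 mm of 94% deuterated material, with ΔP from NMR.
4. Compute Z, C and S for every run, adding harmonics if residuals warrant it.
5. Look for row steps in atan2(S,C) in bright pixels, and compare strips through and away from the leak.
6. Subtract C and S separately, never just amplitudes, and fit the escape model.
7. Refit each sample's uncorrected Z, including NMR-constrained incoherent scattering and a smooth Q- and time-dependent background.

The two routes can give rates differing by tens of percent. Rank the glasses only if their separation exceeds the disagreement you find.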